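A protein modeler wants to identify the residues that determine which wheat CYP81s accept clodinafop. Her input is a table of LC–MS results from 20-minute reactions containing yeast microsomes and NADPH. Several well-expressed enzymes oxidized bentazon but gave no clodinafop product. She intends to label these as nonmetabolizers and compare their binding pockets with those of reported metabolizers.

Accumulated product equals average rate multiplied by time, and that rate depends on enzyme, substrate, and format together. A blank therefore constrains only that combination. Nicosulfuron activity can appear only in NADPH-supplied microsomes, whereas clodinafop activity can appear only in cells, possibly through longer exposure, though that is untested. It follows that only a clodinafop positive control validates her assay. Lacking one, she should feed induced cultures clodinafop for 24 hours, compare supernatants with empty-vector yeast by LC–MS, and relabel any producers. Otherwise, her model may explain differences that do not exist.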